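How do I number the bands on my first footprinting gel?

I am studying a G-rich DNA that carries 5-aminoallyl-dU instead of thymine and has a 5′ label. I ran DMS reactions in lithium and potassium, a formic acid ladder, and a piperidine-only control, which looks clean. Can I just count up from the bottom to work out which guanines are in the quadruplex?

The usual approach reads formic acid as A+G and DMS as G, but that leaves out aminoallyl-dU (X), which is also cut in both reactions after piperidine. Whenever you counted past an X, your later labels would slip toward the 3′ end by another purine in the ladder, or another guanine in the DMS lanes. Your clean control only shows that piperidine alone is not cutting there.

Read your lanes as **A+G+X** and **G+X**. Start at a recognisable group of bands, since the smallest fragments may have been lost. Anything strong only in the ladder is A, while anything shared with the lithium lane is G or X according to your sequence. Check that the band totals agree with it.

Then calculate 1 − (K intensity / Li intensity) at each G, using background-subtracted, lane-normalised values. Keep X out, or you may underestimate a tract's protection.

The supporting evidence is narrow and comes from enzymatically made DNA. If yours is synthetic, confirm the extra bands by comparing its pattern with an ordinary thymine version.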